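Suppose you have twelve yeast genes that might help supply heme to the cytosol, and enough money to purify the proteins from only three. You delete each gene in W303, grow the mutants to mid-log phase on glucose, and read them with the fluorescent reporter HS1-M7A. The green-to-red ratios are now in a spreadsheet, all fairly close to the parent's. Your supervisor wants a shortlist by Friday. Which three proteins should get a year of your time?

You would normally rank the mutants by lost M7A occupancy, but here you would probably be ranking noise. That sensor's customary 20-50% baseline comes from HAP1-defective S288C strains. W303 has working Hap1 and, though perfectly healthy, usually leaves M7A with almost nothing to lose. So remeasure with HS1, which starts around 70% full. That estimate is tentative, so try both sensors in the parent first. Calibrate every strain between depleted cells and permeabilized, hemin-saturated cells. If HS1 has the clearer range, shortlist the genes whose deletion lowers its occupancy most, beyond replicate scatter.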